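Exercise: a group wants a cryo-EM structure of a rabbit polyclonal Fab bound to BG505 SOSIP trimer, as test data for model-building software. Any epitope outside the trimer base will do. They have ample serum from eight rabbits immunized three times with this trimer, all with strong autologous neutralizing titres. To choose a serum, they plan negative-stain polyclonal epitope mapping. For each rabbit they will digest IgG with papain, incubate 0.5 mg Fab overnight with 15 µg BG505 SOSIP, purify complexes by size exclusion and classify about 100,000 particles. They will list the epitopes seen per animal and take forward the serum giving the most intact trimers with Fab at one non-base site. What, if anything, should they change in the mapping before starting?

The group needs just one usable non-base epitope and has eight sera to choose from. All neutralize the autologous virus strongly, which is encouraging because the base is inaccessible on membrane-bound Env. Those titres imply antibodies against other surfaces, and the mapping probe is the same trimer that raised them.

The first concern is whether there is enough specific Fab. Half a milligram against 15 µg of trimer is roughly a two-hundredfold molar excess. Even if only one percent is specific, that supplies about two Fabs per trimer. Weak binders may fall off during size exclusion, and rare ones may vanish in classification. That would matter for a complete inventory of the response, but here it favours the abundant, stable complexes they want for cryo-EM.

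Base antibodies will probably be common, since soluble trimers expose that surface. However, they generally leave room for Fabs higher up, and the two are easy to distinguish in negative stain. About 100,000 particles should be enough to separate the main classes. Papain digestion is also well suited to rabbit IgG, and free Fab and Fc should separate readily from the much larger complex.

A more serious possibility is that some antibodies pull the trimer apart overnight. The fragments could be lost on the column, leaving their epitopes off the list. But the group is selecting for intact, Fab-bound trimers, so a strongly disruptive serum would rank poorly, as it should. Cross-linking the trimer or shortening the incubation could conceal the very instability they need to avoid.

Finally, Fabs at one site may come from several clones, blurring side chains in the eventual map. That comes with choosing a polyclonal test case, and no adjustment to negative-stain mapping would resolve it.

I would change nothing and take forward the serum that wins by their stated criterion. I am quite confident that at least one of the eight will provide a suitable complex, though the final resolution is harder to predict.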